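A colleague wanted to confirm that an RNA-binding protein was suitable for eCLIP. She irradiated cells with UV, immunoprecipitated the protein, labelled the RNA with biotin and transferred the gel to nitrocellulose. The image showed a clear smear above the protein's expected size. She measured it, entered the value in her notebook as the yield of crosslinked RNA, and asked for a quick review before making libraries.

That value may be too high, because nitrocellulose can also hold RNA that was never crosslinked. Depending on supplier and product, this can contribute roughly a tenth of the signal, occasionally a fifth or more. She should run immunoprecipitates from equal amounts of irradiated and unirradiated cells together on her library membrane. After measuring the excision region at one unsaturated exposure and subtracting local background, she can divide unirradiated by irradiated signal to estimate that share. Even membranes carrying little RNA of their own need checking, although retention generally changes input-normalized eCLIP enrichment little.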